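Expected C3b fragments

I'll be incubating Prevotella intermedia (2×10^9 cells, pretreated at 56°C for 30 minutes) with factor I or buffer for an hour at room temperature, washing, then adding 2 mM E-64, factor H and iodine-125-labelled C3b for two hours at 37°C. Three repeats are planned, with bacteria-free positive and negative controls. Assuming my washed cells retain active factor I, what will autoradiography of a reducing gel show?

I first ask what the bacterial tubes contain that the bacteria-free controls lack. The main thing is bacterial protease activity, particularly interpain A, which can attack C3. Heating and 2 mM E-64 should largely suppress this cysteine protease, while factor I, a serine protease added after heating, is spared. The buffer-pretreated cells would reveal any residual cleavage, so that comparison is well matched.

Could heating create extra binding sites? That error would not cancel, since only one arm receives factor I. It could affect how much is captured, and therefore the extent of cleavage, but would not change where factor I cuts. With active enzyme assumed to be retained, it matters only for extrapolating amounts to unheated bacteria.

I therefore expect the factor I-loaded cells, with factor H as cofactor, to generate iC3b. The α′ chain at roughly 105–110 kDa should weaken, the 75 kDa β chain should remain intact, and fragments should appear at about 68 and 43 kDa, possibly with the 46 kDa intermediate. This should match the positive control in position, although conversion may be less complete. Buffer-pretreated cells and the negative control should show essentially intact α′ and β chains.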